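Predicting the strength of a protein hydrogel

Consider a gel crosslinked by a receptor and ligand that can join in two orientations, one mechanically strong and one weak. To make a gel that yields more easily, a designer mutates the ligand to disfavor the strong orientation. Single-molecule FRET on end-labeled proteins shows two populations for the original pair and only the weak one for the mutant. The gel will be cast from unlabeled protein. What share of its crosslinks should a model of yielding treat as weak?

A FRET histogram reports the combined effects of mutation and dye. Even at a terminus, a dye can destabilize one orientation enough to hide it in a mutant while leaving both wild-type peaks visible. Treating every crosslink as weak could therefore misidentify the majority. As a matter of arithmetic, halving odds of four to one still leaves two thirds strong.

Before modeling, pull on labeled and unlabeled mutant in the same single-molecule assay, ideally with both forms of wild type. Use site-specific tethers, require marker unfolding from each partner, and classify whole traces. For the strong fraction f, calculate f/(1−f). The ratio of labeled to unlabeled odds measures the dye's influence. It must be measured on the mutant, because the two effects need not be additive.

Give the model 1−f from the unlabeled mutant. Vary the contact time as well, since an aged gel may differ from newly formed complexes. Until those measurements exist, run predictions with f ranging from near zero to nearly the wild-type value.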